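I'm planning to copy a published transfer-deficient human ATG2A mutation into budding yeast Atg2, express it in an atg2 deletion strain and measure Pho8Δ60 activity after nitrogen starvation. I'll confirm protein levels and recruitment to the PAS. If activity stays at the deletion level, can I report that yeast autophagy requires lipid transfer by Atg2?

Not from that alone. Bench experience with such human mutants points to impaired membrane tethering in vitro as well. Whether yeast equivalents share this is unknown, so check yours. Protein levels and PAS recruitment don't measure tethering, and losing both activities wouldn't reveal which one matters.

Compare purified mutant and wild-type Atg2 on liposomes, reading absorbance at 405 nm for tethering and NBD dequenching for transfer, with protein-free and liposome-free controls. If tethering is reduced or untested, say that you can't rule it out as the cause. If only transfer is lost, report support for a transfer requirement.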